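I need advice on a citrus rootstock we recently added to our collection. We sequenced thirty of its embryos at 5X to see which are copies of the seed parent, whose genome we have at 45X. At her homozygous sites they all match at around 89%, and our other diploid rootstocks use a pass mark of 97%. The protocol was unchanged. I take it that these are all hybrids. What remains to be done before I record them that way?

Find out what the parent herself scores. Put her DNA through the embryo protocol as three separate 5X libraries and compare each with her 45X genotype, holding off on any labels meanwhile. An unchanged protocol does not guarantee an unchanged baseline, because some genotypes produce enough error to imitate a pollen donor.

If her libraries also land near 89%, the embryos show no evidence of foreign alleles. Recalibrate on those libraries, then use heterozygous sites to distinguish likely clones from selfs. If she scores like your other rootstocks, keep the pass mark.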